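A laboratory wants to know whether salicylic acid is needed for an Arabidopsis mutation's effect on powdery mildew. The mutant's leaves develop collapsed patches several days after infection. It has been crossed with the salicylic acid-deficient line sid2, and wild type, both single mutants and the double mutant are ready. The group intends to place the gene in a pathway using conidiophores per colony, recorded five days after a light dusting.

Testing whether sid2 removes resistance requires conditions in which that resistance shows. Those conditions follow from how the counts arise.

Conidiophores accumulate while the fungus feeds on living cells. Suppose the mutant supports normal growth until lesions begin at time T. Any harvest before T then gives equal counts, however strong the later restriction. Sparse inoculation can push T to about a week, so day-five counts may leave sid2 nothing to reverse.

The assay must therefore bring T forward and sample well beyond it. Inoculate all four genotypes together at about 100 conidia/mm² and stain with trypan blue on day seven, or about three days after lesions begin in the single mutant.

At this density colonies merge, which makes area the denominator:

Conidiophores/mm² = total count ÷ (number of fields × field area).

Use five random 0.16 mm² fields per leaf from at least ten plants per genotype. Omitting dead or empty fields would inflate reproduction, so keep them. Then ask whether the mutation reduces sporulation in both the wild-type and sid2 backgrounds, retaining sparse plants to test early effects.

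Density's separate contribution is uncertain. To check it, score 1, 20 and 100 conidia/mm² per area on both days.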